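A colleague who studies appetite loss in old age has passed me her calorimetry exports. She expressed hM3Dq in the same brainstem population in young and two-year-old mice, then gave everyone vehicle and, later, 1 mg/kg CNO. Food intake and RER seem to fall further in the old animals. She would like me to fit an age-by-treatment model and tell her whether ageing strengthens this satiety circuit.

The model is easy, but I doubt that one dose can answer her question. This much CNO can tip mice towards torpor by overactivating the chosen neurons. If her old mice tip more readily, their intake and RER would fall further without any stronger satiety signal.

I can look today by computing (3.941 × VO2 + 1.106 × VCO2)/1000 for each hour, which gives expenditure in kcal/h from ml/h. Averaging across the day could erase a temporary collapse.

My main request will be to step both ages down through 1, 0.3, 0.1 and 0.03 mg/kg, plus vehicle, in counterbalanced order. She should record gas exchange continuously and temperature before dosing, then after 2 and 24 hours. The low end is only a guide from one cell population, so each age needs checking.

I'll fit the interaction at the lowest active dose where neither group cools or spends less energy. The word satiety also needs a taste avoidance test. Without new data, I'll describe any age difference as possibly including torpor-like suppression.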